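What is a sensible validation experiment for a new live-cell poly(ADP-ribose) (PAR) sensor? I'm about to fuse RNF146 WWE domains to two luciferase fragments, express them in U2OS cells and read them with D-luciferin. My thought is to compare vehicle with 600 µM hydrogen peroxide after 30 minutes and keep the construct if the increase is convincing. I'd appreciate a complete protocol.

Best answer: Titrate the peroxide, work on the rising part of the curve, and run a nonbinding mutant alongside. With half an hour's exposure in U2OS, expect luminescence to rise over about 12.5–50 µM and to be suppressed above that. Your 600 µM test could persuade you to discard a working construct.

1. Express both fragments from one T2A vector, with WWE at the N-terminus of each. That is the brighter arrangement, although C-terminal WWE fusions are more sensitive.
2. Make a matched control line with R163A in the WWE joined to the N-terminal luciferase fragment.
3. Plate each line at 5,000–20,000 cells per well in 96-well plates, in DMEM plus 10% heat-inactivated fetal bovine serum.
4. After 24 hours, give both lines vehicle, a twofold peroxide series covering 3–400 µM and, in separate wells, 500 µM methyl methanesulfonate (MMS). Incubate for 30 minutes.
5. Replace the treatment with medium containing 150 µg/mL D-luciferin. Read four minutes later.
6. Calculate treated luminescence divided by vehicle luminescence for each line, and plot it against dose.

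If the sensor goes up and the mutant stays level, you are detecting PAR. If both go down similarly, don't report a reduction in PAR. The mutant can expose PAR-independent dimming by test compounds, but whether it flags peroxide suppression is an open question, so a level mutant is no reason to keep a high dose.

Let the sensor curve decide your next move. When it peaks and declines, choose a dose below the peak. When it keeps climbing, use that rising range. When only MMS gives a response, make MMS your positive control. When nothing does, inhibit PARG, the enzyme that degrades PAR, and confirm that both fragments are expressed.

Should a full series be impractical, begin with 25–50 µM peroxide for 30 minutes, and move to 500 µM MMS if there is no response.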